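When is a match not an identification? Cell biologists tracking glutamate chains on tubulin use an antibody that also detects an unknown protein lying between the two tubulin bands. Read together, the signals make a defective enzyme appear to be modifying tubulin.

Brewing chemists meet a marker of infected barley with the same mass as a well-known plant compound. One oxygen sits in a different place, so a method tuned to the familiar molecule can miss it. In each case, agreement on one scale conceals a stranger.

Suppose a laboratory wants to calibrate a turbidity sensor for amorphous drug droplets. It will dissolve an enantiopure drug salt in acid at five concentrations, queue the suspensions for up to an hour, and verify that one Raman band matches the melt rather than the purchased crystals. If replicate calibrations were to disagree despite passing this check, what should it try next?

Here too one scale certifies identity, so unlike samples can pass as alike. The stranger, like the extra protein or the isomer, may be another crystal form with the melt's band position. Crystallized droplets can even stay spherical. Their presence would overstate the amorphous content, and the sensor might be blamed for the scatter.

The band is evidence against the purchased form only. Because the molecule is unchanged, the next test must address its packing. Examine cloudy liquid and sediment separately, wet, at intervals through the hour, using polarized microscopy or second harmonic imaging, which detects frequency-doubled light from such crystals. Compare whole spectra as well, including 2850–3100 cm⁻¹. Calibrate only within a period when replicate suspensions match the melt everywhere and show no crystalline order.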